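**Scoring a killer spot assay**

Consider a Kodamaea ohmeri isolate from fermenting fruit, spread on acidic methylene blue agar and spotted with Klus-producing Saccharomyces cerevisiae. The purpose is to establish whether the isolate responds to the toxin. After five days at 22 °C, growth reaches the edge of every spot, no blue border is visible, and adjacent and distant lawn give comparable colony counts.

Withhold a negative score until you have incubated longer, inspected cell shape and compared a toxin-cured producer. Clearing, staining and counts detect only inhibition or death, whereas this species can form a delayed, raised white halo rich in living, elongated cells.

Halo timing is uncertain and strains may differ, so run a known halo-forming pair to set the endpoint. Then measure the elongated-to-normal ratio in a counting chamber for lawn bordering the producer, lawn bordering the cured derivative, and distant lawn. Enrichment around the producer alone indicates a response, even with unchanged viability.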